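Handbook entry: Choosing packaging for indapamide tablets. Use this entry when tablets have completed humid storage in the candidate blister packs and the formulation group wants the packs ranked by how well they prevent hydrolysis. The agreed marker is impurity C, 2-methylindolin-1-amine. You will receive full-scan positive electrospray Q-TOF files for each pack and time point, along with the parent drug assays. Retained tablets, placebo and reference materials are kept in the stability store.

Start the ranking from m/z 147.0917. Impurity C readily loses two hydrogens and can appear mainly as [M+H−2H]⁺. Extracting only its calculated [M+H]⁺ can miss most of the signal and make a poor pack look protective.

1. Calculate both ions. The protonated amine is 149.1073, and the dehydrogenated ion lies 2.01565 Da lower. Treat the heavier ion as support because it may be weak.

2. Extract each separately, starting at ±0.003 Da and adjusting to your measured mass accuracy. Separate traces let you compare peak shapes.

3. Inject fresh standard in full scan at low collision energy, then choose the ion with the best reproducible signal-to-noise ratio in spiked placebo. The default rests on one compound on one instrument, and its sensitivity gain is unknown, so your standard decides. Do not require the weaker ion near the detection limit, or you will reject real peaks.

4. Assign the peak by retention time before integrating. Protonated 2-methylindol-1-amine, the oxidation product, has exactly the same formula as the 147.0917 ion, so no resolution separates them. Run its standard too if possible. Coeluting 147 and 149 traces of matching shape suggest oxidation after the column, while a separate peak suggests another compound.

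5. Check response and ion ratio across concentrations, matrix and run order. Variable oxidation could otherwise pass for a difference between packs.

6. Where the amine is absent, look for further oxidation products, including [M+H−4H]⁺ at 145.0760. Also acquire negative-mode data for the other cleavage product, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. The amine may have formed and then reacted further.

7. Compare the products found with the loss of indapamide before ranking. An empty amine trace alone does not show that a pack prevented hydrolysis. Measure indapamide as its ordinary [M+H]⁺, since its amino group is acylated.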